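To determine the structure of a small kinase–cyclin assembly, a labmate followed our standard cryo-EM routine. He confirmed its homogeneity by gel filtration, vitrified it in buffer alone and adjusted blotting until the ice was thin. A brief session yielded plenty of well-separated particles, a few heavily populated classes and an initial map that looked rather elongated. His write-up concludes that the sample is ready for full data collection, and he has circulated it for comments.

The sample is probably not ready. A few dominant classes and a stretched map suggest that most particles face one way, which his angular plot should confirm. Neither good gel filtration nor thin ice guarantees varied views, and extra movies will largely repeat those he has.

The remedy belongs in the sample. Stage tilt lengthens the path through the ice and gives a lone view only sin θ of full Fourier coverage, or 50% at 30°. Detergent tends to need severalfold more protein.

I recommend that he obtain the cryo-EM additive peptide resembling cyclin B1's amino terminus, a 21-mer with five lysines, scattered aliphatic residues, no aromatics and a net charge of about +4. Similar composition alone does not validate a substitute.

He should bring the protein to 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂. Working on ice, he should add any ligand, reserve a control portion and supplement the rest with 200 µM peptide, roughly a 50-fold excess. Each plasma-cleaned R1.2/1.3 holey gold grid receives 4 µL at 5 °C and 100% humidity, followed by a 1–2 second blot and plunging.

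The decisive step is to process 500 or more movies per sample live, through both 2D classification and 3D refinement. Angular spread and directional resolution should be judged against the control, since support for this additive is still narrow. A grid passes only if it offers widely distributed views and density without streaks.

He can then collect at 300 kV using about 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus. Approaching 2.3 Å may take tens of thousands of movies. Before modelling, he should inspect substrate-binding grooves for bound additive. Should no grid pass, removing flexible domains is the next thing to consider, followed by detergent or tilt.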